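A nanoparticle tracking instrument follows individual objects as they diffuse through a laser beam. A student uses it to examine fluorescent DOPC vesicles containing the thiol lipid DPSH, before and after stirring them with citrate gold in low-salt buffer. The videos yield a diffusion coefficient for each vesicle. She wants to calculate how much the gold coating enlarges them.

Diameter varies inversely with diffusion coefficient, so attached gold slows a vesicle. Attachment requires contact, whose rate scales roughly as exp(−U/kT), where U is the repulsive barrier and kT is thermal energy. DPSH's phosphate and the gold's citrate are both negative, and low salt leaves U large. Simple mixing therefore leaves diameters essentially unchanged. Reversing the membrane's charge removes that barrier. It follows that she should prepare DOPC:DOTAP:DPSH at about 65:25:10 by mass, confirm a positive zeta potential, stir with gold for two hours, and compare against those same vesicles without gold.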